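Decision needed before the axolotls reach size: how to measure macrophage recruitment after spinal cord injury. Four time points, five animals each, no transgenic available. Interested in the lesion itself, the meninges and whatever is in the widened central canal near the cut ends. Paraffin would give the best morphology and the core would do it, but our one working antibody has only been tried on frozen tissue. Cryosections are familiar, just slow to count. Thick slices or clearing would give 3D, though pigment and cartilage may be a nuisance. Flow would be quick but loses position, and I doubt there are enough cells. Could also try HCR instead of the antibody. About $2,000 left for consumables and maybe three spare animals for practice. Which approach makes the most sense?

Go with cryosections and the antibody that already works. They cover all three compartments, fit the budget and spare your practice animals from method development.

Fix the injured segment within its vertebral column overnight in 4% paraformaldehyde at 4°C, or as validated for your antibody. Leaving it undissected protects the meninges and canal contents. Decalcify in EDTA if ossified, sink in 30% sucrose, and cut serial longitudinal sections at 16 to 20 µm onto adhesive slides.

The main risk is washing loose cells out of the canal. Dry slides well, wash gently, and compare DAPI-stained sections before and after the full protocol on one injured spare. If cells disappear, try gelatin embedding. Use the second spare to confirm the protocol, and keep the third as an uninjured reference.

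To speed counting, scan every third section and use QuPath with a blinded manual check, but count every section through the narrow canal. Report lesion, meninges and canal separately, binned by distance from the cut. A far-red secondary helps with autofluorescence.

HCR for a macrophage transcript such as mpeg1 on spare sections is the fallback if the antibody disappoints. Clearing is worth the effort only if canal cells cannot be retained, and paraffin only if the antibody passes a retrieval test. Skip flow, since position is your question.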